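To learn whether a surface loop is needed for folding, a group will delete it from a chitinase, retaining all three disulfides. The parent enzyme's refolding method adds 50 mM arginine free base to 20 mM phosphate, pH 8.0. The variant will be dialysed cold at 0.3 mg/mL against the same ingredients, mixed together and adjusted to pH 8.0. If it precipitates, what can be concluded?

Model answer. Identical ingredient lists conceal a difference: one preparation lets an additive shift the conditions, and the other reverses the shift. Where that shift contributes to success, reversing it can cause a failure that gets attributed to the variable under study.

The parent actually folds near pH 10–10.5, probably assisted by charge repulsion and rapid disulfide exchange. At pH 8 it might precipitate too, so the loop could be wrongly declared essential.

Nothing about the loop follows until the group tests whether titration has stripped away arginine's benefit, an effect known from only one chitinase. They should add 8.71 g/L free base after setting the phosphate pH, leave half untitrated, and return half to pH 8. Small samples of both proteins should be dialysed in each, and their solubility and activity compared at one assay pH, before the remaining variant is used.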